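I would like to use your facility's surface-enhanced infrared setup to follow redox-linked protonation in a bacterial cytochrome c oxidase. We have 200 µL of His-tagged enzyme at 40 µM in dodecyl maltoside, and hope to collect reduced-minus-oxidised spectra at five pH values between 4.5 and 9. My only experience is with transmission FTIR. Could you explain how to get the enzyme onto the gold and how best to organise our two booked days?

Tether the enzyme through its His tag to a nickel NTA layer on the gold-coated silicon prism, then rebuild a lipid bilayer around it. Arrange with us to prepare the gold and a spare beforehand, as the chemistry could consume your first day. The usual route is dithiobis(succinimidyl propionate), then amino-NTA, then nickel.

On day one, bind roughly 0.5 to 1 µM enzyme in phosphate at pH 8 with 0.05% dodecyl maltoside, free of imidazole and EDTA. Your stock covers several films. Watch the amide bands plateau over an hour or two, rinse, then add solubilised lipid and Bio-Beads for several hours or overnight. Try a difference spectrum before leaving.

On day two, alternate reducing and oxidising potentials, starting around −0.3 and +0.5 V versus SHE, and average repeated pairs for about an hour per pH. Add soluble mediators if direct electron transfer is poor. Run pH 7, 8, 6, 9 and finally 4.5, rechecking 7 after each extreme. Acid goes last because it weakens His tag binding and can irreversibly alter a protein on a surface, even at a pH it tolerates in solution. Tethered enzyme may be spared, but trust the 4.5 data only if the pH 7 difference spectrum recovers, since inactive protein still gives amide bands.

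Unlike transmission, this sees only about 10 nm from the gold and favours vibrations perpendicular to it, so relative intensities will differ. Carboxyl signals near 1740 cm⁻¹ are tiny, so favour three good pH values over five noisy ones, and reserve half your enzyme for transmission measurements as a fallback.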